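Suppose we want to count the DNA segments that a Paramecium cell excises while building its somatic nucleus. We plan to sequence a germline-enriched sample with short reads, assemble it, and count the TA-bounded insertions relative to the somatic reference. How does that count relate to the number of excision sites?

Every excised segment is present in germline reads and absent from the reference, so reads entering it stop aligning at its junction. Excess alignment ends therefore mark sites without any assembly. A contig call must additionally survive assembly, masking, alignment and filtering. Expect a few percent not to, including pairs a few nucleotides apart. Subtracting called sites from read-detected sites thus exposes candidate losses.

One suspicion is that pairs fuse into one rejected insertion; another is that they drop out earlier. Trace the candidates and simulated pairs through each stage. If fused pairs are being rejected, make splitting into two TA-bounded deletions your first try.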